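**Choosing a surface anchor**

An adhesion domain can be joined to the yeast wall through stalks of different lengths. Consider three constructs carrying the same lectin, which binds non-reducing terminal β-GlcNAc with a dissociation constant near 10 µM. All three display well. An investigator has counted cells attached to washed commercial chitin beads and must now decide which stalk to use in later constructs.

A ranking is meaningful only if the beads can support adhesion. Untreated chitin may leave every construct at background, apparently because reachable chain ends are too sparse for multivalent attachment. Before choosing, repeat the counts on beads partially digested with mixed endo- and exochitinases, which create additional ends. No dose is established, so use a time course to find the least digestion that lifts displaying cells clearly above non-displaying controls while preserving the beads. Wash out competing sugars, then rank all stalks on one digested batch, with untreated beads alongside for comparison.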